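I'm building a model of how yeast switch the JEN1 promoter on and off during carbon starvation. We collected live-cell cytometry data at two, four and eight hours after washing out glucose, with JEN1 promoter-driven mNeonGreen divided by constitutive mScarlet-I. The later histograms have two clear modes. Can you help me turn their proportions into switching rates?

Remeasure before fitting any rates, using JEN1-driven mScarlet-I and dividing red height by forward-scatter height in single, unbudded cells. Without glucose, only part of a culture acidifies severely. Those cells lose mNeonGreen brightness but retain mScarlet-I, despite the proteins' similar quoted pKa values. Your modes could share one promoter state, so your rates might describe acidification.

Validate the new reporter under known inducing conditions, and starve constitutive controls of both colors alongside it. Fit a switching model only if the reporter's red/scatter still splits while the red control's stays unimodal.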